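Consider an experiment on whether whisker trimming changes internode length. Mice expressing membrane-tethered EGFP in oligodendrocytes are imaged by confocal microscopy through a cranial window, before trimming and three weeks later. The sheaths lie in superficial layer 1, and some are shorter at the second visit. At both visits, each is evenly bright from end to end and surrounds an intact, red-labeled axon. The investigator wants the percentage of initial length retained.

Confocal tracing is appropriate for these data. Lengths become doubtful after axon loss, when a sheath can turn into bright pieces connected by membrane so dim that two-photon excitation may be needed to see it. Here the axons are intact and the sheaths remain uniformly fluorescent, so that concern does not apply, and the existing stacks can be measured as usual.

Select internodes that run approximately parallel to the brain surface, and match the two visits using surrounding landmarks. Trace each internode from tip to tip on a shallow projection, confirming its endpoints in the individual optical sections. Apply the same endpoint criteria on both dates, ideally without knowing which animals were trimmed.

Calculate length retained as 100 × final length / initial length. Values below 100 indicate retraction, and values above 100 indicate extension. Retracing a subset shows how much variation comes from the measurement itself, and shortening beyond that can be read as real. To attribute a change to trimming, compare with untrimmed mice over the same interval, treating animals as the independent replicates.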